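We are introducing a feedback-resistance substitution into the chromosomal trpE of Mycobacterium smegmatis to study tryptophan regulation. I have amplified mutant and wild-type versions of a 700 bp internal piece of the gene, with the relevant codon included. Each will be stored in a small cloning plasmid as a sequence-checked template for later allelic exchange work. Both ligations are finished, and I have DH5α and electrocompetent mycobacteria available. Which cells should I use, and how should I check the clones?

Most people would reach for DH5α first, and that is the right choice here.

Trouble can arise when a complete feedback-resistant trpE is expressed constitutively, for example from hsp60 on a shuttle plasmid. The enzyme appears to harm E. coli, so those ligations are best electroporated directly into mycobacteria. Your insert is a 700 bp internal piece, less than half the coding region. It cannot produce a working synthase, whichever codon it carries.

Transform DH5α with each ligation, alongside a vector-only control, and incubate overnight on LB with the plasmid's antibiotic. Pick a handful of colonies for each version and run PCR with one primer in the backbone and another in the fragment. Prepare plasmid from the positives, confirm the size by digestion, and sequence across the whole fragment to check the codon and exclude amplification errors. Freeze one correct clone of each.

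Both versions should be similarly easy to obtain. If the plates are bare, test the cells with intact plasmid and examine the ligation.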